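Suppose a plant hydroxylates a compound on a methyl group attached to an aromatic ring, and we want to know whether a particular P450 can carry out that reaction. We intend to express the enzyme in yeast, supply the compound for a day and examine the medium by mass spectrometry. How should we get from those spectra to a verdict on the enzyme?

Begin with what a peak represents. It records what is present and detectable at harvest, which need not be what the enzyme first made. Hydroxylating an aryl methyl group gives a primary alcohol, and a primary alcohol can be oxidized to an aldehyde and then a carboxylic acid.

This matters in practice. Wheat turns pinoxaden into an alcohol, yet yeast expressing grass CYP81s that oxidize it gives the acid after a day, with no alcohol detectable in the medium. Whether the alcohol is used up by further oxidation, as seems plausible, or merely goes unseen, searching for it alone misses an active enzyme. Other compounds, including chlorotoluron, still give detectable hydroxylated products at that time, so a new substrate calls for both searches.

The target masses follow from the chemistry. Start from the parent, allowing for hydrolysis of any ester. One added oxygen gives the alcohol at +15.995 Da. Removing two hydrogens gives the aldehyde at +13.979, and a second oxygen gives the acid at +29.974.

The mixture can change with time, so look for all three at about 3 and 24 hours. Yeast has its own metabolism, so treat an empty-vector culture identically. Acid that depends on the P450, and is confirmed by fragmentation or a standard, demonstrates turnover by itself.

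A blank also depends on the assay. Some activities appear in day-long cultures but not in microsomes, and others do the reverse. Retest a negative in the other format, and match the doses if the two disagree. An easier substrate shows only that the enzyme works, since a culture can oxidize the control while missing real activity toward the test compound.

For our P450, then, we will accept either confirmed product as a positive and conclude inactivity only if neither appears in cells or microsomes.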